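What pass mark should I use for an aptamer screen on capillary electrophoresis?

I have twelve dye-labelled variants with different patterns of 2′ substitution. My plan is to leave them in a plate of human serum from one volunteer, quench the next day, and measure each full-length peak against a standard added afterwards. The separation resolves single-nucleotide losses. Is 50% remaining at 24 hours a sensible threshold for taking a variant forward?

A fixed overnight threshold is the usual choice, but it grades your volunteer along with your variants. Another donor could change their half-lives by more than an order of magnitude.

Fill separate wells with serum from three or more donors, skipping heat inactivation. For every donor, include a clinically proven aptamer, such as pegaptanib's oligonucleotide, with matching label and PEG status. Quench at intervals from five minutes through one day, and fit half-lives from the peak areas. Favour variants that equal or outlast that control where it decays fastest, provided they last long enough for your application in the other sera.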